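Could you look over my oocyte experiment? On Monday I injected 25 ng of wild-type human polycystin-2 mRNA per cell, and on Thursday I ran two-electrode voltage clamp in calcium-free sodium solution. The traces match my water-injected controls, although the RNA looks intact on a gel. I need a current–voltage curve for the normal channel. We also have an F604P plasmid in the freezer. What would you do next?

Stay with wild type, raise the dose to about 90 ng per oocyte (50 nL at 1.8 µg/µL), and record on day 7. The wait matters most, because even that dose can look silent at days 3–5. Inject spares to cover a week of losses. This timing comes from one laboratory, so check it against equally old water-injected cells.

Leave F604P in the freezer. Besides gating differently, it can respond to polycystin-1 in the opposite direction from wild type, so it cannot reliably tell you about the normal channel.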